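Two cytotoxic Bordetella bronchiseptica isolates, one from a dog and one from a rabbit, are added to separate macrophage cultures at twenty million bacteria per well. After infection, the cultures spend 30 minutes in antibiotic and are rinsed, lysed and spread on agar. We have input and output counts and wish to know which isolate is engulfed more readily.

Write the count as C = N(up + s), where N is input, u the fraction engulfed, p the share remaining protected, and s the fraction persisting outside. Thus C/N estimates u only when s is far below u and p approaches one.

Since u can be 0.0001, s must be practically zero, which enteric doses of 100 µg/mL may not achieve. Titrate gentamicin around 1 mg/mL, a tentative starting value, until full cell-free inocula, treated for 30 minutes, washed and plated whole, repeatedly grow nothing. To preserve p, omit centrifugation, which accelerates membrane damage.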